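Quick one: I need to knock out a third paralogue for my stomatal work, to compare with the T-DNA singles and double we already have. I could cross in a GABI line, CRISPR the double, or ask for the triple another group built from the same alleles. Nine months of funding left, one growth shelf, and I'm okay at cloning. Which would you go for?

I'd ask for the triple today. It uses your alleles, and it could have you measuring stomata in three to four months, including a round of bulking. Either of the other routes would use most of your nine months.

Ask for the exact allele identifiers, primers, pedigree, their wild type and the third single mutant, and settle any transfer agreement, import paperwork and authorship expectations early. When the seed arrives, genotype about a dozen plants for insertion and wild-type bands at all three loci, and check the transcripts by RT-PCR. Don't rely on antibiotic resistance, which often silences when T-DNAs are stacked. Bulk confirmed plants beside your singles, double and both labs' wild types so that the seed is matched. Four to six plants each is plenty, and you can take pilot leaf impressions as they grow.

Lines sharing an insertion can still differ by a large rearrangement beside it, despite identical bands and normal growth. How often is unclear, but if you can afford it, get long reads from each line you'll compare while they bulk, and check the structure and read depth around each insertion.

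As cheap insurance, order the GABI line now and cross it to your double if the triple hasn't arrived and checked out by flowering. Expect six to seven months from first sowing to triple seed. With unlinked loci, only one F2 plant in 64 is a triple, so screen about 200 as seedlings on plates to spare your shelf. Keep any that are homozygous at two loci and heterozygous at the third, since a quarter of their offspring will be triples.

I'd choose CRISPR only if the seed is unavailable and the third gene is tightly linked to one of the others, or if the GABI allele isn't a null. Use two guides in early coding exons, egg cell promoter Cas9 and a fluorescent seed marker, then keep two independent Cas9-free alleles. Allow at least six to eight months.

If the triple shows a new phenotype, you'll want evidence that it isn't a background mutation or linked rearrangement. Ask whether they have a complemented line or a triple made from independent alleles to put in the same envelope. Otherwise, clone a genomic rescue construct while the plants grow and dip a few at first flowering.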